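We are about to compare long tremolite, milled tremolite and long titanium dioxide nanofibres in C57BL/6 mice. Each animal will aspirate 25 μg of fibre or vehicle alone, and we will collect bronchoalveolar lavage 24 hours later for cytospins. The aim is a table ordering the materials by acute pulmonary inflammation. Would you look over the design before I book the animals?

Add a histology arm to all four groups. Lavage alone could place long tremolite below a less damaging material, possibly because its lesions obstruct cell recovery. How commonly this occurs is unknown.

Keep dose and timing identical, but fix these lungs in formalin without lavaging them. Examine each lobe under coded labels, rating cellular infiltrates, interstitial thickening and early granulomas. Put the ratings beside absolute granulocyte numbers in your table. Assign ranks where they concur. Should tremolite show extensive injury with unimpressive numbers, enter it as tied or unresolved instead of moving it down.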